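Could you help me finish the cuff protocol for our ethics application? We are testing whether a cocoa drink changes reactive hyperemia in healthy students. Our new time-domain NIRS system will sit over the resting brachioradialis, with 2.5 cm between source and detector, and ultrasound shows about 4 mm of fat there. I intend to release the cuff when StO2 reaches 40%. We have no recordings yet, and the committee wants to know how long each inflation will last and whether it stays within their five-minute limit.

The rate at which StO2 falls under a cuff depends strongly on the instrument reporting it. With your setup, expect a baseline near 70% and an initial fall of about 4 percentage points per minute, so your target will probably break the limit:

Time to target = (baseline − target) / rate = (70 − 40) / 4 = 7.5 minutes.

Typical rates of 3 to 5 give six to ten minutes, assuming the slope persists. A clinical continuous-wave oximeter can fall at around 11 points per minute, which makes 40% look reachable within three minutes. Calculating from muscle oxygen consumption can mislead you similarly, because reported saturation also reflects the sampled volume and algorithm. Nor does deeper sensing guarantee a steeper trace.

Here is what I would submit.

1. Replace the target with a fixed three-minute occlusion. The expected minimum is 70 − 4 × 3 = 58%, followed by recovery at roughly 1 point per second and an overshoot.

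2. Use the same muscle and probe position at every visit, and record fat thickness.

3. Verify each occlusion by loss of the finger pulse. A gentle decline alone is no reason to raise the pressure.

4. Include a pilot. Fit desaturation over the first minute, and reoxygenation from release until the trace crosses baseline. Use those recordings to finalize the duration.

5. Keep all visits on this instrument. If you must add another, plot paired differences against paired means throughout the test before pooling, and check whether its reporting limits clip the minimum or overshoot.

Describe the expected values as provisional in the application. They rest on limited evidence from one time-domain design in young adults, and your pilot will show how well they fit your system.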